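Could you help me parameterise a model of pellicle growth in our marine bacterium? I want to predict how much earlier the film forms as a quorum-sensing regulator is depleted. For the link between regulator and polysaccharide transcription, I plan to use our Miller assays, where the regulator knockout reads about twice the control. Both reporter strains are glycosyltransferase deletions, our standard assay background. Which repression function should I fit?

First establish that the link exists in cells that make pellicles. A shared glycosyltransferase deletion can interact with the knockout, turning almost no effect into twofold, and your predictions would inherit that. Evidence for this is limited, so check directly.

1. Build matrix-intact control and knockout reporters.
2. Grow all four strains under your pellicle conditions, and disperse them thoroughly before assaying.
3. Fit repression to the intact knockout-to-control ratio. If it is convincingly near one, omit the link and examine other outputs.
4. Test for genetic interaction separately by comparing the two backgrounds' ratios.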